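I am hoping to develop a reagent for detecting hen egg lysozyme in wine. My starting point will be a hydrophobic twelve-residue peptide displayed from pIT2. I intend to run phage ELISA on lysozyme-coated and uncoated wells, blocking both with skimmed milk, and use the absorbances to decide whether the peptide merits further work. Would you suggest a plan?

Run your plate with non-displaying phage included. If lysozyme binding is clear and background is low, keep your construct. If the control sticks as much as your clone, sort out blocking, washing, dose and detection.

If only your clone sticks to milk, hold off discarding it. With one aromatic peptide that binds human IgG, pIT2's 27-residue His/myc linker raises milk background, and a three-alanine spacer reduces it without abolishing binding. That is not established for lysozyme ligands, so test it directly.

1. Make a second construct by inverse PCR, with exactly three alanines between your peptide and p3.
2. Match both preparations for virion number and titrate them on lysozyme and milk-only wells, with non-displaying phage for each vector.
3. Detect everything with anti-phage antibody, as the new construct is untagged.

Should background persist, investigate the blocker, plastic and peptide. Should lysozyme binding vanish, check display and then try an intermediate spacer without tags. If background falls and lysozyme wells stand out better across dilutions, adopt the short spacer, even if its target signal is lower.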